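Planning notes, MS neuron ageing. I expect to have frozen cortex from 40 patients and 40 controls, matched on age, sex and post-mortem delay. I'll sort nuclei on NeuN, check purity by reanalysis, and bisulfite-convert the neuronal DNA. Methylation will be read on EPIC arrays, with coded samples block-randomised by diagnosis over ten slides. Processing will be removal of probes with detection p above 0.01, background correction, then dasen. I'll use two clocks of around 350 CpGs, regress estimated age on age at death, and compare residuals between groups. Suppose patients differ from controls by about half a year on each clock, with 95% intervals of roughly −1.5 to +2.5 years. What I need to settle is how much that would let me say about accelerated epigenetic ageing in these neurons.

Each clock converts a weighted sum of methylation values into an age, and the residual says how much older or younger a sample looks than expected for its age at death. The group difference in residuals is therefore my estimate of acceleration, and its interval sets the limits of the claim.

Slide effects can move an individual estimate, perhaps by a year or more. To create or conceal a group difference, though, they would have to fall unevenly on patients and controls. Everything here is on one platform, and block randomisation puts about four of each group on every eight-sample slide, so slide offsets cancel in the comparison. Whatever technical scatter survives normalisation is already included in the intervals. Slides give me no reason to doubt the result.

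I could say that neither clock shows evidence of accelerated epigenetic ageing in cortical neuronal nuclei from people with MS. The best estimate is about half a year, and the data argue against an average excess greater than about 2.5 years, so an acceleration of five years would be clearly incompatible with them. A shift of one or two years remains possible, as does none at all. Agreement between the clocks is reassuring, although they use the same samples and are not independent replications.

I would report both estimates with their intervals, as no detectable acceleration in the neurons surviving in the sampled cortex.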